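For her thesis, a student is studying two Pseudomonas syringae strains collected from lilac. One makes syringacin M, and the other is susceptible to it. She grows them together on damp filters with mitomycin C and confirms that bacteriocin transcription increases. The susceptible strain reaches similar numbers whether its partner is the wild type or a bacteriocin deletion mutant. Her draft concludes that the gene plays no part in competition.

Question 1. Why is her conclusion premature?

Answer. She verified transcription, but killing requires protein outside the cell. Syringacin M lacks a known dedicated lysis gene and probably remained within the producers on her damp filters.

Question 2. What should she do differently?

Answer. She should let both mixtures establish for 16 hours at 28°C, then dry the filters for 4 hours at room temperature and about 33% relative humidity. This liberates the protein, probably from dying cells. The filters then go, without rinsing, onto fresh King's B with a soft overlay containing 1 mM CaCl₂. She should count at 48 hours from inoculation, because the effect appears once survivors have multiplied.

Question 3. What would show that the gene matters?

Answer. The value of log10(susceptible CFU with mutant / susceptible CFU with wild type) should be positive for dried, regrown filters and near zero for undried controls. Fewer colonies after drying alone would prove nothing, as water loss kills too. The approach has little testing across strains, so these controls must establish it for hers.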